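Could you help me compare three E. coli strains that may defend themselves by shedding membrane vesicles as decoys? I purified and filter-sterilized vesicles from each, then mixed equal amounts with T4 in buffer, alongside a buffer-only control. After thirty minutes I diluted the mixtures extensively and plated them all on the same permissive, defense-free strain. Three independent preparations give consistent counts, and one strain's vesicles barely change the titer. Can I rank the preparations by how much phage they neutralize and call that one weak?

Divide each mixture's titer by the titer of its matched buffer control, and rank the preparations by that surviving fraction. Use plates with well-separated plaques, correcting for dilution and plated volume. Express neutralization as log10(buffer titer / vesicle titer), and give the mean and uncertainty across your three preparations. Leave two strains unranked if their difference is within its uncertainty.

Plaque counts can understate protection when the lawn itself carries a defense that lowers the progeny from each infection. Plaques may then appear in normal numbers, and you need to measure multiplication in liquid culture before calling anything weak. Your vesicles met the phage in a tube without cells, and the survivors were all counted on one defense-free host. Every phage that remained infectious therefore had the same opportunity to make a plaque, and the count measures just what you are asking about.

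Go ahead with the data you have. You can describe the preparation that barely changed the titer as having little or no neutralizing activity against T4 at that vesicle dose and contact time.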